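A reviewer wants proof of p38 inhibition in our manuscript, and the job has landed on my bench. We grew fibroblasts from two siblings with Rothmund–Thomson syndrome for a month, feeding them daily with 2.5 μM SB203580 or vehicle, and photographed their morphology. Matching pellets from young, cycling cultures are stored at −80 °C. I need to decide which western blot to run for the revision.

Most people would reach for phospho-HSP27 (Ser82). In this syndrome, though, it can remain undiminished with p38 inhibited, probably through another kinase, even though it falls in normal fibroblasts. I could wrongly conclude that our treatment failed.

Instead I will blot for total MK2, p38's own substrate, with good separation around 45–50 kDa. For each sibling, I need a vehicle doublet whose upper, activated band vanishes with treatment while the lower band stays. The HSP27 discrepancy rests on limited evidence, so spare lysate will go toward checking it in our strains.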